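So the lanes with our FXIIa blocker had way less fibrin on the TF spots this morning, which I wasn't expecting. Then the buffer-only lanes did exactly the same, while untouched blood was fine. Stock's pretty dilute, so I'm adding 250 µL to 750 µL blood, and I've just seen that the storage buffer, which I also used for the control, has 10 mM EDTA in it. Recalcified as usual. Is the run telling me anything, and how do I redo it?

The run shows that your buffer addition suppresses fibrin, but it can't tell you whether the blocker does anything. EDTA is almost certainly the main culprit. You have 2.5 mM in the final mix, and more in the plasma because it stays outside the cells, so it mops up much of the free calcium your usual recalcification provides. It also binds magnesium and can impair platelet integrins. On top of that, you've diluted the blood by 25%, lowering clotting factors, platelets and haematocrit.

Here's how I'd redo it:

- Exchange the blocker into HEPES-buffered saline (20 mM HEPES, 150 mM NaCl, pH 7.4). For a protein, use a desalting spin column or dialysis with a cutoff well below its size. For a small molecule or short peptide, make fresh concentrated stock without EDTA.
- Concentrate it so you add no more than 20 to 50 µL per mL. Keeping today's dose needs a stock five times stronger for 50 µL. Measure recovery and confirm that it still prolongs an aPTT.
- Put some storage buffer through the same exchange for your vehicle control, so any EDTA carryover shows up.
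- Run untouched blood, vehicle and blocker from one draw, with about ten minutes of preincubation, and recalcify each just before perfusion. Vehicle should match untouched blood before you interpret the blocker.

To confirm the cause, compare 250 µL of buffer with and without EDTA in 750 µL of blood. Any loss without EDTA is most likely dilution.

If you can't exchange the stock, an extra 2.5 mM calcium chloride in the final mix should roughly offset the EDTA. Treat the vehicle identically and check ionised calcium if you can, but regard it as a stopgap because the dilution remains.

Keep the TF spots as a test surface after the fix. In short runs at arterial shear, fibrin on collagen/TF can still depend partly on FXIIa, so the blocker may really reduce it. This varies between setups, so check yours with corn trypsin inhibitor (40 µg/mL at collection). A collagen/kaolin spot without TF, ideally in a separate lane, makes a useful positive control.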